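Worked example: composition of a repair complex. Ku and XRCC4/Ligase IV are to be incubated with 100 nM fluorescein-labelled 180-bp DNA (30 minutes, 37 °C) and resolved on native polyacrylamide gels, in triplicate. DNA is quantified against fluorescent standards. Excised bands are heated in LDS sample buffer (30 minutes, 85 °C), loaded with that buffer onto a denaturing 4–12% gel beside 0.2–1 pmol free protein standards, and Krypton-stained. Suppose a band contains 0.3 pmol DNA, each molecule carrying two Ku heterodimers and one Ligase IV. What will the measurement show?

The measurement should show about 0.6 pmol each of Ku70 and Ku80 and about 0.3 pmol of Ligase IV, giving roughly two Ku heterodimers and one Ligase IV per DNA molecule.

The fluorescein signal supplies the denominator of 0.3 pmol DNA. Heating in LDS dissociates the complex, and the denaturing gel separates its subunits so that each can be compared with its own standard. Both protein amounts lie within the 0.2–1 pmol calibration range. They correspond to roughly 40 ng of Ku70, 50 ng of Ku80 and 30 ng of Ligase IV, all comfortably detectable with Krypton.

Could protein left in the slice make these values too low relative to the directly loaded standards? About half the Ku would have to be lost for two copies to look like one. That would be a real possibility if the proteins had to diffuse out and only the liquid were loaded. Here, however, the slice goes onto the gel together with its buffer. Protein that has diffused out is loaded in the liquid, while protein still inside is coated with detergent and driven out by the electric field. A native gel porous enough to admit the whole complex will offer little resistance to its separate subunits. Remaining losses should therefore be much too small to change the copy number.

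Staining is also comparable. Samples and standards are the same denatured polypeptides, stained in the same gel, so their earlier association with DNA does not affect dye binding.

The triplicates will scatter somewhat, but the ratios should cluster near 0.6/0.3 = 2 for Ku and 0.3/0.3 = 1 for Ligase IV, correctly reporting the composition of the complex.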